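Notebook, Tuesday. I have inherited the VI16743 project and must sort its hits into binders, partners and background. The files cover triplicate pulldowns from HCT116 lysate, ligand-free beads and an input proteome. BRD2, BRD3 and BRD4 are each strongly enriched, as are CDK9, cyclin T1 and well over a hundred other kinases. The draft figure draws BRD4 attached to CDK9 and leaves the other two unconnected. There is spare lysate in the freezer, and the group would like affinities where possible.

Those two unconnected proteins matter most. BRD2 and BRD3 lack the C-terminal motif through which BRD4 recruits CDK9-cyclin T, but all three have acetyl-lysine pockets that kinase inhibitors can occupy. CDK9 would be on these broad-spectrum beads regardless. Following the draft could cost us three real targets.

First, I check the ligand's record. VI16743 enriches this trio, as do chemically different ligands such as linkable SB203580. Seeing no familiar acetyl-lysine mimic wouldn't rule binding out. Still, the VI16743 evidence is only enrichment, whereas LY294002 has competition and mutagenesis behind it.

Second, I verify the family pattern across replicates. Had BRD2 and BRD3 been present in the input but unenriched, I would accept the CDK9 explanation for BRD4. Here all three are enriched.

Third, I define background using the ligand-free beads. I won't subtract binders of a kinase-inactive analogue, which might still bind bromodomains.

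Fourth, I relabel each one "putative direct binder, probably through its bromodomains; indirect capture not excluded."

Fifth, I run separate dose series of free ligand, a BET inhibitor, and a selective CDK9 inhibitor or MgATP. Free ligand only demonstrates specificity, since passengers depart with their kinases. Displacement by the BET inhibitor plus retention while CDK9 leaves would support direct binding. A curve following CDK9 under kinase-selective competition would support indirect capture.

Sixth, I correct for depletion by repeating the pulldown on the vehicle control's flow-through. Using each protein's free-ligand curve, I calculate:

apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity).

I shouldn't presume these affinities are negligible, as bromodomain binding can come within a few-fold of an inhibitor's intended targets.

Finally, I confirm the site by comparing wild-type BRD4 with Y97A for the first bromodomain and Y390A for the second. If my validation beads bind both domains, a competitor selective for one can look tens of times weaker than it is, so I'll read weak competition alongside the mutants.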